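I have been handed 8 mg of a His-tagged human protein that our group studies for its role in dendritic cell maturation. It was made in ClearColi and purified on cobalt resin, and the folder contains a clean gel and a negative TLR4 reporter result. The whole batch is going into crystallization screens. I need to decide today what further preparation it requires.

Most people would run gel filtration, concentrate the main peak and set up drops. Before doing that, I should consider whether the host changes anything.

ClearColi protein can be silent on TLR4 and still stimulate human monocytes or dendritic cells, probably through stray lipoproteins. If this batch were going onto such cells, I would treat it with polymyxin B resin. I would then check it on CD14-rich monocytic reporters, since a good response to synthetic TLR2 ligands does not show that a line can detect those contaminants.

But all of mine is for crystallization. Nothing in a drop can mount an immune response, so there is no readout for trace bacterial ligands to confuse. I can skip the resin and the reporters.

The ordinary route is therefore right. I will run the sizing column, check fractions by SDS-PAGE, and pool the main peak while avoiding aggregates. Then I will concentrate it, spin out any precipitate, measure the concentration and set the screens, labeling leftover aliquots for structural use.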